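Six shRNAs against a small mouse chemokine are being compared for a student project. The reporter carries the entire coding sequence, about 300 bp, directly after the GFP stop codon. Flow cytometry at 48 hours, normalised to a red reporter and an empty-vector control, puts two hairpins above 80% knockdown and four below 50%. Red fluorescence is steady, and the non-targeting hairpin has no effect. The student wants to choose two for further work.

**1. What would a hasty dismissal of the low scores get wrong?**

It would blame the reporter for being full-length. Understated knockdown is a concern with inserts of roughly 1.5–3 kb, where sites far from GFP tend to look weaker. Those targets need separate 400–650 bp reporters.

**2. Does this target need dividing?**

No. It is only 300 bp long, so every site already lies near the junction.

**3. What should the student do?**

The student should accept the ranking, take the two leaders and confirm them on the native transcript as usual.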